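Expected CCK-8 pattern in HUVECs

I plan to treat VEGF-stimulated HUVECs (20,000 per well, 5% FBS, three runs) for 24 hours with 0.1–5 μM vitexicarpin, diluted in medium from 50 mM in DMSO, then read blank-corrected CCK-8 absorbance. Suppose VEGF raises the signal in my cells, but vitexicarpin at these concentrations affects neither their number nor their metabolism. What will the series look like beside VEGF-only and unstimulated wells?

Let's start with what we measure. Cellular reducing activity turns WST-8 into an orange formazan, read at 450 nm. If cell number and metabolism are unchanged, treated wells can differ from VEGF-only wells only through something else we added that the blank fails to cancel.

First we have DMSO, which rises with dose unless we match it. Going from 50 mM to 5 μM is a 10,000-fold dilution, so the top dose contains 0.01%. That is about tenfold below the level routinely tolerated by HUVECs and is unlikely to bend the series.

Next we have the compound itself, which a medium-only blank would lack. Could a flavonoid add colour or reduce WST-8 directly? Vitexicarpin absorbs mainly in the ultraviolet. With a rough extinction coefficient of 20,000 per molar per centimetre and a 0.3 cm path, 5 μM gives about 0.03 at its peak and far less at 450 nm. It is also heavily methoxylated and lacks the free catechol that makes flavonoids such as quercetin good reductants. To distort the pattern, it would need to make formazan nearly stoichiometrically during the short incubation, which is unlikely. A cell-free well at 5 μM would confirm that.

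So we expect a flat series from 0.1 to 5 μM, level with the VEGF-only wells within ordinary scatter and above the unstimulated wells by the same margin. If we set VEGF-only to 100%, every dose reads about 100%, with no decline toward the unstimulated baseline.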